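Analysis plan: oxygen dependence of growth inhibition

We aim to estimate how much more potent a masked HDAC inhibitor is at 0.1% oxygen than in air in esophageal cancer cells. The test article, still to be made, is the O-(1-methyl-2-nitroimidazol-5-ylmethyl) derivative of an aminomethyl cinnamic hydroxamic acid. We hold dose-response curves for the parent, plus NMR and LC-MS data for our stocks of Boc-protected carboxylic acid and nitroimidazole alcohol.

**Supply.** The comparison depends on obtaining clean O-linked prodrug. We will alkylate the preformed hydroxamic acid, because conventional alkoxyamine coupling relies on a hydroxylamine that is unstable with this nitroimidazole attached.

The Boc-protected acid will receive carbonyldiimidazole (1.5 equivalents) in dry THF and, an hour later, hydroxylamine hydrochloride (2 equivalents) for 18 hours. The isolated product will be held with sodium hydride in dry DMF at −5 °C for 20 minutes before addition of the chloromethyl nitroimidazole, each at 1.0–1.1 equivalents. Reaction will continue for 18 hours at room temperature. Batches will be small, contained and unheated, given the potent alkylator and runaway risk. We provisionally budget 70–85% for alkylation, pending a pilot on this scaffold. TFA and triisopropylsilane deprotection and reversed-phase purification will follow.

**Acceptance.** Each lot must show an oxygen-bound methylene by carbon NMR, no ferric chloride color, and no detectable parent by HPLC. Residual parent inhibits aerated cells and understates selectivity.

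**Endpoint.** We will fit four-parameter logistic curves and report the IC50 in air divided by the hypoxic IC50, with a confidence interval.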